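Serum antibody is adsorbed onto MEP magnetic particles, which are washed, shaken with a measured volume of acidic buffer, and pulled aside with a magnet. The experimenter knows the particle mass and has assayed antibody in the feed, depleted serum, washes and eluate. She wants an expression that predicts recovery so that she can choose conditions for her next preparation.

The eluate contains only the antibody that is dissolved when the magnet is applied. At dissolved concentration C, volume V holds CV. Assuming linear partitioning, particle mass m retains KCm. Writing c = m/V, the released fraction is

f = CV/(CV + KCm) = 1/(1 + Kc).

Measure f as eluate/(feed − unbound − washes), then calculate K = (1 − f)/(fc).

Recovery improves when either K or c falls. Charge repulsion suggests reducing K through lower pH, yet in thick suspensions acetate strength can be the stronger lever, whether through buffering, salt effects or both. At pH 4 and 20 mg/mL, anticipate f below 0.2 with 50 mM acetate. With 0.5 M, K is roughly 0.017 mL/mg, making f about 0.75. Tripling c lowers that to about 0.5.

She should therefore start with ten minutes in 0.5 M total acetate, pH 4, at 20 mg/mL. The model is approximate and findings differ among laboratories, so she should determine K across 0.05–1 M herself. Because stronger buffer also frees albumin, she should check a gel and select the lowest sufficient molarity.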